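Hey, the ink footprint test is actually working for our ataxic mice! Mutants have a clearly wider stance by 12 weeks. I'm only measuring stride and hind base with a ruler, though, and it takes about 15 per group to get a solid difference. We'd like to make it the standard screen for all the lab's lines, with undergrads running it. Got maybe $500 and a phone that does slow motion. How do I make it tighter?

Standardize the runs first, since speed and stopping add much of the noise. Use a corridor about 5 cm wide and 60 cm long with a dark goal box. Give two practice runs, then collect three uninterrupted crossings, measuring only the middle strides. Time them on your phone and repeat any outside a preset speed range.

Spend about $100 on a flatbed scanner and measure coded sheets in Fiji, using the same paw landmark. Add stride variability and front to hind print overlap, both useful for ataxia. Average per mouse, record weight, and have every undergrad score the same ten reference sheets first.

If smudging limits you, spend the rest on a clear walkway, lights and a 45 degree mirror for filming from below. Subtler lines may still need 15 per group. Pilot each line against its own littermates, since some backgrounds, such as A/J, normally have short strides and poor overlap, which could mimic or hide a mild deficit.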